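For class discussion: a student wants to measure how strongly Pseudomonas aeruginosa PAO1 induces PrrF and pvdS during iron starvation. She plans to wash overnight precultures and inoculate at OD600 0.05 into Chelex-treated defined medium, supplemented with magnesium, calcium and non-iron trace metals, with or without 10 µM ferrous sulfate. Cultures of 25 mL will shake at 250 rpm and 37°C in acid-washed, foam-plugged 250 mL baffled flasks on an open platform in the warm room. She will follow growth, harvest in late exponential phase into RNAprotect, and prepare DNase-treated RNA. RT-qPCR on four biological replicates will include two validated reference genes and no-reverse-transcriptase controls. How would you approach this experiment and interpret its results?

We can begin with the switch she is testing. When iron is plentiful, Fur represses both pvdS and the PrrF small RNAs. When iron runs short, repression lifts, so the experiment needs two cultures that really sit on opposite sides of that switch.

Could stray iron blunt starvation? Chelex treatment, acid-washed flasks and washed inocula address the main sources, and several doublings will dilute stored iron. Chelex also strips other metals, but she restores those to both conditions. Could the supplemented culture become starved as well? Ferrous iron oxidizes in aerated medium, but Pseudomonas can retrieve ferric iron, and 10 µM should ordinarily maintain substantial repression through exponential growth.

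Oxygen deserves a thought because it affects both iron chemistry and pvdS expression. Here we have baffled flasks filled to a tenth of their volume, with foam plugs and vigorous shaking, so serious oxygen limitation is unlikely. Evaporation on the open platform should be modest over this growth period and similar between conditions. Starved cells will probably grow more slowly, but following growth lets her harvest each culture in its own late exponential phase.

For the measurement, RNAprotect limits changes after sampling, and validated references address shifts in normalization. DNase treatment and controls without reverse transcriptase cover genomic DNA. PrrF1 and PrrF2 are so similar that ordinary primers will probably report them together, which suits her question.

We would go ahead as planned, and can be fairly confident that the remaining risk of a misleading result is low. We expect both targets to rise without added iron, probably alongside poorer growth and yellow-green pyoverdine. We would read the fold changes as transcript abundance in starved relative to supplemented cells at this growth stage, consistent with relief of Fur repression.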